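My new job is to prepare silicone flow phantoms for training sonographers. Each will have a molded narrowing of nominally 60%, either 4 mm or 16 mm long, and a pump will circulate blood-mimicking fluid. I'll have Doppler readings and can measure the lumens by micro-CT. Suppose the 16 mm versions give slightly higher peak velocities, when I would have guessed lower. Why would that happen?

Longer lesions can read slightly faster in human de novo carotid stenoses of at least 50%, though results differ between labs. For silicone, that is only a possibility to test. The reason is unsettled: length might matter itself, or longer narrowings might be tighter or more irregular. Mean velocity is flow divided by area, so resistance alone never justified my guess. I'll measure actual areas and lengths, match the flows, and see whether the difference persists across replicate molds. Meanwhile, I'll label each phantom by its measured lumen and apply no velocity correction.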